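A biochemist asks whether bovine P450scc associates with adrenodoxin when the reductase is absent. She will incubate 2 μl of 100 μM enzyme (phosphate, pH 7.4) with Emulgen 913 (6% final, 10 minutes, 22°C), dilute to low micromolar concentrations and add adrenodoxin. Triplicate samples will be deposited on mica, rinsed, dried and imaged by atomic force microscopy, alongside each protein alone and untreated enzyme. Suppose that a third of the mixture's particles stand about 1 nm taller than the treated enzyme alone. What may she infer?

Adrenodoxin is a small protein of about 14 kDa, compared with roughly 56 kDa for P450scc. Proteins flatten when dried on mica, so an extra 1 nm is a reasonable increment for adrenodoxin bound to the enzyme. Height is also the appropriate measurement, since the probe tip exaggerates widths.

The main alternative is that the taller particles are enzyme oligomers. Emulgen 913 is a nonionic detergent that disperses this membrane protein, and dilution could allow some reassociation. However, the treated enzyme alone undergoes the same detergent exposure, dilution, rinsing and drying, so oligomers or detergent residues produced by those steps would appear there too. The adrenodoxin-only sample accounts for its own aggregates, and the untreated enzyme shows what the original oligomers look like. Chance overlap would not plausibly affect a third of the particles in fields sparse enough to measure individually. Direct binding also makes biochemical sense, because acidic residues on adrenodoxin dock against a basic patch on P450scc during electron delivery.

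With the taller population recurring across the triplicates and specific to the mixture, she may infer that detergent-treated P450scc associates with adrenodoxin without the reductase, most simply as a binary complex. The one-third figure describes the particles retained on mica, so it should be reported that way and not converted into a solution binding constant.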